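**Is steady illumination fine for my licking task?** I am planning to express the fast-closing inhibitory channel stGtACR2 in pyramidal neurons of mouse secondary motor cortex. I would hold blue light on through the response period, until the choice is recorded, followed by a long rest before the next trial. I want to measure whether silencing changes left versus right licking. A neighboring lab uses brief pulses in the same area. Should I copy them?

**Best answer:** Keep the light continuous.

Sparse pulses make sense when ChrimsonR is used to excite GABAergic neurons. In that arrangement, 10 Hz fully silences nearby cells in secondary motor cortex, and faster trains leave inhibition behind that could intrude on the following epoch. People isolating an epoch that way should use the lowest rate that works.

Your opsin sits in the very cells you want to silence, and it inhibits them directly. Suppression depends on ongoing photocurrent, which fades quickly in the dark. With 2 ms pulses at 10 Hz, the light would be off 98% of the time and cells could fire in the gaps. You might then mistake weak silencing for evidence that the area is unimportant. Your light also lasts until the choice is recorded, so you have no following epoch to protect.

Do the usual things. Find a modest power that suppresses firing, randomize light and no-light trials, and include mice without opsin to control for heating and visible light. Then compare choices using steady illumination across the response period, as you planned.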